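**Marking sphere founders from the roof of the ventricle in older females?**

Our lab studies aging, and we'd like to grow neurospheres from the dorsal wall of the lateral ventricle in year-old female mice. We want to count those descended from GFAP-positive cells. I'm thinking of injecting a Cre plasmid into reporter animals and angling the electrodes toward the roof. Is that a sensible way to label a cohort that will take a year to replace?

**Best answer:** Plan around tamoxifen-induced GFAP-CreERT2, and compare it with electroporation in a few animals before committing the cohort. In the striatal wall of young adult males, Cre electroporation labels surface cells that make a few olfactory bulb neurons but no spheres, with GFAP, Nestin or CAG promoters alike. Tamoxifen gives full-sized labeled spheres there. For the dorsal wall of older females, assume neither success nor failure.

Take about six hGFAP-CreERT2;Rosa26-stop-Tomato females of the relevant age. Electroporate three with your Cre plasmid. Give the others two tamoxifen gavages in 9:1 corn oil:ethanol at your approved dose. After one week, dissociate the dorsal walls and culture with 20 ng/ml EGF, feeding weekly with EGF and 2% B27. Count full-sized spheres separately from clusters of 5-10 cells or fewer, and passage at two weeks.

If your tissue shares the problem, expect large red spheres only after tamoxifen. On that result, induce the whole cohort with tamoxifen and report the founders as GFAP-positive cells from anywhere in the niche.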